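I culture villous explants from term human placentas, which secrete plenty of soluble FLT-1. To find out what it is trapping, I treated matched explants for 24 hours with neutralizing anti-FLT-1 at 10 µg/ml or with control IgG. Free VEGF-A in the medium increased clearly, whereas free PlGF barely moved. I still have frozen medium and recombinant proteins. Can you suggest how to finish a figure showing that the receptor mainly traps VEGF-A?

Each increase you measured comes from two quantities multiplied together, leaving turnover aside: how much ligand was bound, and what share your antibody dislodged. Abundant PlGF that stays on the receptor would therefore look just like an absent pool. A shared binding region and a "neutralizing" label do not ensure equal release.

Your priority is to measure that share for each ligand. Coat and block a plate of recombinant FLT-1, then load VEGF-A and PlGF in separate wells. Try 2 ng/ml for two hours at room temperature. The complexes must exist before the antibody arrives, since preventing binding is a different ability. Maintaining the same ligand concentration, incubate for roughly six hours with no antibody, control IgG, or anti-FLT-1 at doses either side of 10 µg/ml. Wash and develop with biotinylated anti-ligand antibody and streptavidin-HRP, checking that binding is clearly detectable and below saturation. After background subtraction, the share released is 1 − (antibody signal / isotype signal).

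Then examine both ELISAs. Their standard curves should be unaffected by added anti-FLT-1. Excess receptor, added separately, should lower the signal toward background, leaving about Kd / (Kd + R) of the ligand free, with R being the molar concentration of receptor sites. Success here validates only the readout.

If VEGF-A is dislodged, its increase supports trapping, although the amount trapped remains unknown. If PlGF is dislodged too, its pool may be small, or the explants may clear it quickly. If PlGF stays put, your figure cannot rank the two. In that case, assay FLT-1–PlGF complexes in your frozen medium, find a validated displacer, or knock down the receptor. Targeting the soluble isoform's unique region would also separate its contribution from that of membrane FLT-1.

Selective release has been shown only narrowly, with one antibody and immobilized receptor, so let your own plate decide whether it applies to your reagents.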